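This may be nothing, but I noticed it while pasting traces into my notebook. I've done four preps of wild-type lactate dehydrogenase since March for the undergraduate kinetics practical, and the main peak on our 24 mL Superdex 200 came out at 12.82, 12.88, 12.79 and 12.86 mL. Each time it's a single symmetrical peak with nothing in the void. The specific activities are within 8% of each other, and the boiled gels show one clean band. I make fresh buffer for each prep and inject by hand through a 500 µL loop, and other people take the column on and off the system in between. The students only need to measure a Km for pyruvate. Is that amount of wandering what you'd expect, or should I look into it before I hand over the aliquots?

That amount of wandering is normal, so go ahead and hand over the aliquots. Your whole range is 0.09 mL, under 0.4% of the column volume, which hand injection and reconnecting the column easily explain. The symmetrical peaks, clean gels and matching activities all point to consistent preps, and an 8% difference in specific activity won't affect the students' Km.

For the practical, have them keep the enzyme on ice and use a dilution made that day in buffer with about 1 mg/mL BSA, since dilute LDH can lose activity. Run through the substrate series once beforehand too, because excess pyruvate inhibits LDH and the highest points can distort their fits.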